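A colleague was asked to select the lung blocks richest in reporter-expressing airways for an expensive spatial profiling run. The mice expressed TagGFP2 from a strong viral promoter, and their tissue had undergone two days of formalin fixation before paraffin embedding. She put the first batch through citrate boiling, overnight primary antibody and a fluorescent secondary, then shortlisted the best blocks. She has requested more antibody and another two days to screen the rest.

Highly abundant TagGFP2 can retain visible fluorescence in paraffin sections. Her shortlist is usable, but she never checked whether an hour's preparation would have sufficed, and boiling may have erased the native signal from those slides.

She should first examine an untouched section adjoining one that stained well, alongside reporter-negative lung. After barely melting the wax near 60°C, she should use two xylene baths, 95% ethanol, 75% ethanol and distilled water, for roughly 3 minutes per bath. She can then apply aqueous DAPI antifade and immediately take widefield FITC images at a shared exposure just below saturation. True positives should trace cells and outshine the control, without also appearing red.

This check matters because the evidence is thin and laboratories disagree on how well even strong reporters survive. If the pattern matches her stain, she can rank every block by direct imaging, including the first batch so that scores are comparable. She should retain adjacent sections and immunostain them before rejecting dark or borderline blocks, or if dim cells matter to the selection.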